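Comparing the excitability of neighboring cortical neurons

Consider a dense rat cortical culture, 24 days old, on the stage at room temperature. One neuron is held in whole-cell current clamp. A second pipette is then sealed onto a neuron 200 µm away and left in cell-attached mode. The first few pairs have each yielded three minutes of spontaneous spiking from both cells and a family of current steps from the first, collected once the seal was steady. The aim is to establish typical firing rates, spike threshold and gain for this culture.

These recordings need a delay, because making a seal stimulates the culture. Outflow from the tip and indentation of the membrane open mechanosensitive channels, producing a calcium plateau of about 40 seconds. This spreads to roughly a third of nearby neurons, sometimes 700 µm away. A minute or two later, expect responders to have a threshold about 2 mV lower and to fire about a quarter more during current steps.

Bath solution in the pipette does not prevent the wave, and TTX and synaptic blockers do not contain it. Input resistance and capacitance stay unchanged, so neither can signal recovery.

1. Give the first neuron 10 minutes after its own seal, then measure its baseline threshold and firing-versus-current curve.
2. Lower the second pipette with the least pressure that keeps it clean. Even zero pressure can evoke a weak response.
3. Record the first neuron's voltage throughout. A depolarization lasting tens of seconds marks a likely responder, with or without spikes. Its delay is roughly distance divided by 50 µm/s, here 4 seconds.
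4. Release pressure, seal and note the time. Any further approach, even a failed one, restarts the clock.
5. **Wait 10 minutes, and never less than 5, before collecting data from either cell.** This includes cell-attached spikes, so the interval cannot serve as a baseline. Use the same delay in every condition.
6. Log spontaneous activity, then deliver the current steps.

The recovery time is only roughly known, and waiting for the sealed cell itself is a precaution inferred from its neighbors. Slices, intact brains and warmer baths are untested. In pilot pairs, repeat the steps about 2, 5 and 10 minutes after sealing and compare each cell with its own baseline. Analyze responders separately, since unaffected cells dilute the change. Bin cell-attached spikes by minute, and adopt a delay at which threshold and gain have returned and the rate is steady.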